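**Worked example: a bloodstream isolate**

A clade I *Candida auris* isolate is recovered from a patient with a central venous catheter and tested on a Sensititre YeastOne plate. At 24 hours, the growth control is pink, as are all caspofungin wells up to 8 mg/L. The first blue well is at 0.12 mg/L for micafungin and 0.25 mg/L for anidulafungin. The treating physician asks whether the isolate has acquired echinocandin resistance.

Color cannot establish this caspofungin MIC, because the dye detects metabolism that may persist in inhibited wild-type cells. Examine the well bottoms by magnifying mirror, and report the lowest concentration that roughly halves growth relative to the control, stating the endpoint used. The result is off-scale only if no concentration does so. This subjective, off-label reading requires local validation with sequenced strains.

Micafungin and anidulafungin retain their color endpoints. A value above 0.25 mg/L for either, a provisional screening threshold, warrants *FKS1* sequencing. Neither exceeds it here, which favors a wild-type isolate.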